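A stripe assay is meant to tell you which neurons respond to a guidance protein. You grow them on stripes of it and see where they settle. But a dose that repels one population can leave another evenly scattered, although that second population gathers on stripes with five times more protein.

Now take tumour cells in blood, which are counted by staining their cytokeratin. Directly labelled antibodies find cells rich in it, yet miss most of those with little, which need a brighter stain. In both cases, a test suited to the easy population turns "less" into "none".

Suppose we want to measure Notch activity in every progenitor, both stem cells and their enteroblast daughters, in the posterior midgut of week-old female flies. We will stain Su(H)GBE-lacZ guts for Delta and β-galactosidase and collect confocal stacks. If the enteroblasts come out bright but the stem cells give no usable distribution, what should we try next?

Notice that one test is serving two populations, and has proved itself on only one. Anything beneath its threshold will look inactive. The enteroblasts are our easily repelled neurons, or our bright tumour cells. The stem cells are the overlooked group, and we would wrongly put their activity at zero. The staining case is the closer guide, because adding stimulus would change the resting activity that we came to measure. We need a better detector.

Which one is a matter of knowing the fly. Stem cells have low Notch activity that Su(H)GBE-lacZ misses, and longer exposures are unlikely to help. So try E(spl)mβ-lacZ, which is faint in stem cells and much stronger in enteroblasts. Identify stem cells by Delta, and subtract the background of reporter-free guts. Then induce Notch RNAi in adult progenitors for up to a week, and confirm that the faint signal disappears.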